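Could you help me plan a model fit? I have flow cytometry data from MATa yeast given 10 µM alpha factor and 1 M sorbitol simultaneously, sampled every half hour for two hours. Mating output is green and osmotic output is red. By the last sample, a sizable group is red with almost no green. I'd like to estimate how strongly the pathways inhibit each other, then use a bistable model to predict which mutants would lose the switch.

Hold the fit until you know that group is living. Your treatment can kill something like a third of a culture in two hours. Those cells make no more green protein and may fluoresce red anyway, so the model would interpret death as mutual inhibition and carry that error into every mutant prediction.

First, collect new data with 0.75 M KCl, where only a small minority should die. Dissolve 1.12 g KCl per 10 mL of normal-strength synthetic complete medium, include 20 µM alpha factor, and combine with an equal volume of log-phase cells.

Second, run untreated, pheromone, salt and combined samples. Score several hundred cells apiece with 0.01% methylene blue at the start, two hours and the end. That guidance on survival comes largely from one background, so check each mutant too. If deaths far exceed about one in twenty, let the controls show which dose to reduce.

Third, remove dead events using a marker separate from your reporters, and record how many. Extend sampling to three hours, since salt delays mating output. Fit bistability only if survivors still split.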